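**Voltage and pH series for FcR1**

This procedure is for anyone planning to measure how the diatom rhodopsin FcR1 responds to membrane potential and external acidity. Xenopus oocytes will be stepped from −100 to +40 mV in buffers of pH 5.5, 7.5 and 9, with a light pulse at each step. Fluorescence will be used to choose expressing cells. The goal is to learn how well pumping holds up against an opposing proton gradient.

1. **Put the Kir2.1 Golgi trafficking signal between FcR1 and eYFP.** Direct attachment of eYFP erases most or all of the photocurrent, leaving too little to follow across conditions. The insert brings it back. An ordinary linker has not been shown to do the same, so test one before substituting it. Follow eYFP with the Kir2.1 endoplasmic reticulum export signal.

2. **Rebuild the N terminus.** Delete the first 27 residues. Precede the remainder with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit and then residues 1–10 of Coccomyxa subellipsoidea rhodopsin. The β-subunit segment increases delivery of the trimmed pump to the plasma membrane, and the complete construct performs best.

3. **Make untagged and directly tagged partners with the identical leader.** They separate the effect of the tail from that of the front end. Treat wholly unmodified FcR1 only as a baseline. Its occasional currents of a few nanoamperes or less cannot support a voltage curve.

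4. **Inject one batch, including a known pump.** Use 30 ng of cRNA per oocyte. A shared batch keeps differences in cell quality from passing for construct effects, and the control checks the rig.

5. **Incubate for two to three days with 1 µM all-trans-retinal.** The current depends on this chromophore.

6. **Compare responses at about 530 nm, at one voltage and pH.** The insert is doing its job when current consistently exceeds that of the direct fusion. Fluorescence alone does not demonstrate pumping.

7. **Run the series.** Subtract dark current at each voltage, and return to pH 7.5 between buffers to detect drift.

Use the Kir2.1 construct for the series once it passes step 6. Keep a direct fusion only if its current proves adequate, and use the untagged partner if it responds well and fluorescence is dispensable. If only the control responds, stop and check surface expression.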